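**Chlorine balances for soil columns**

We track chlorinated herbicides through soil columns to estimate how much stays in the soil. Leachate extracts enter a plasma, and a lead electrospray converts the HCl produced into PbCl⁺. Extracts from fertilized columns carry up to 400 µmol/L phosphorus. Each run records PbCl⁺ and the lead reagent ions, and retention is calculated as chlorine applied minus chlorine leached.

1. Leave PbCl⁺ unnormalized, because reagent ion depletion exaggerates phosphorus suppression roughly threefold. Normalizing would inflate leaching and understate retention. Lead favors chloride, as its aqueous formation constants suggest, and the PbH₂PO₄⁺ formed probably still ionizes HCl.
2. Measure a chlorine standard with and without matching phosphorus, since this reveals the actual loss. Divide sample results by the blank-corrected ratio of matrix response to clean response.
3. Confirm spike recovery in extracts before calculating retention, because lead's tolerance is untested in complex matrices.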